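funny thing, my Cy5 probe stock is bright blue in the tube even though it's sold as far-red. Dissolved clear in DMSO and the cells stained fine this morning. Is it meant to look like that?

Yes, Cy5 is meant to be bright blue. It absorbs red and orange light, peaking near 650 nm, so the light that passes through the tube looks blue. "Far-red" describes its fluorescence, at around 670 nm, which your eyes barely pick up in room light.

A clear solution and good staining mean you can carry on. Keep it dark at −20 °C in small aliquots, and let each warm up before opening, since DMSO draws in moisture.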